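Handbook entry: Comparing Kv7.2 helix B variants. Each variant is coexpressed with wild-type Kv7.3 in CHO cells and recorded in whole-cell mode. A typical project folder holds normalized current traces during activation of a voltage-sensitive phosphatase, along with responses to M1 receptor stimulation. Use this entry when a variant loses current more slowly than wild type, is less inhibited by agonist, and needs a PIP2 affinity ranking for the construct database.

Such traces can arise from tighter binding, but possibly also from slowed PIP2 exchange in a channel that needs more lipid. Both assays can therefore point the wrong way together.

1. Measure absolute current density at +40 mV with and without the kinase PIP5K, because normalization hides deficits.
2. Divide the PIP5K mean by the basal mean. A ratio above wild type's suggests lower apparent affinity.
3. Verify normal surface expression and full rescue, since other defects also shrink currents.
4. Log decay and recovery separately as kinetics, because they cannot settle the direction.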